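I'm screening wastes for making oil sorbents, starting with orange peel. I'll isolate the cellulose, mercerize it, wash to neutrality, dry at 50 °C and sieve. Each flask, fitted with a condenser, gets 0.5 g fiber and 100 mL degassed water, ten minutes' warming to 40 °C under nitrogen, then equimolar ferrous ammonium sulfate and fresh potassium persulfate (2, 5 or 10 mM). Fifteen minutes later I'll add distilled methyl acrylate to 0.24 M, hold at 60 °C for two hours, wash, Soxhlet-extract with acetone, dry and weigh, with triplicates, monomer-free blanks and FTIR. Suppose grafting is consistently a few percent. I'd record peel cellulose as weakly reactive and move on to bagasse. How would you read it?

A small weight gain tells us about the cellulose only if radicals and monomer reached it together, so let's follow the fiber through. Mercerization swells it and opens it up, and washing removes alkali that would otherwise precipitate iron and hydrolyze the ester. Then we dry it from water at 50 °C. Besides removing water, that pulls the fibrils together and lets them bond into dense aggregates. Peel cellulose comes largely from thin primary walls with fine fibrils, which are especially prone to this collapse, called hornification, once pectin and hemicellulose are gone. A brief warm soak is unlikely to reverse it, so we may be grafting only the outsides of hard granules.

Next comes the initiator. At these concentrations, ferrous iron and persulfate react within roughly seconds to minutes, and ferrous iron also scavenges the resulting radicals. The main burst is therefore probably over before monomer arrives. Since each persulfate consumes two ferrous ions, about half remains and can initiate slowly at 60 °C. We could get modest grafting even from good cellulose, and all three concentrations share that handicap.

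Other worries hold up less well. Degassing and nitrogen deal with oxygen, distillation removes inhibitor, and the condenser limits monomer loss. Acetone removes loose poly(methyl acrylate) without cleaving grafts. Acidic, oxidizing conditions may cost some fiber mass, but the blanks reveal that. Neither blanks nor FTIR, however, distinguish unreactive cellulose from inaccessible cellulose, and bagasse might win simply because its thicker walls tolerate drying better.

I would read a few percent as inconclusive, with a substantial risk of discarding a usable material. Before moving on, we should repeat with two changes: use never-dried mercerized fiber, taking its dry mass from a separate portion, and add the monomer before the persulfate. I am fairly confident the present procedure understates peel's reactivity, though less sure which step costs more.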